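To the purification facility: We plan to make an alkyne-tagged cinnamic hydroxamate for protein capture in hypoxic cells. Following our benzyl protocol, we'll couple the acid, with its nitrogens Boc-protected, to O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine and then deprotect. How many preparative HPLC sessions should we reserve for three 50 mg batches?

Thanks for including the route. Your batch sizes assume that a protocol will tolerate a new building block, but a close analogue may be far less durable than the original. Yours is such a case: that hydroxylamine is unstable, for reasons not yet known. You could pay for three sessions and collect hardly any probe.

Please reserve one pilot session and reverse the order of assembly. Make the Boc-protected hydroxamic acid, deprotonate it with sodium hydride in dry DMF at −5 °C for 20 minutes, and add the chloromethyl nitroimidazole, using 1.0–1.1 equivalents of each. Stir for 18 hours at room temperature. Treat the chloride as a potent alkylator, and keep the mixture small and unheated, since it can run away. About 70–85% O-alkylation is typical of the established cinnamic substrate, but send us your tagged compound's pilot yield before booking more.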